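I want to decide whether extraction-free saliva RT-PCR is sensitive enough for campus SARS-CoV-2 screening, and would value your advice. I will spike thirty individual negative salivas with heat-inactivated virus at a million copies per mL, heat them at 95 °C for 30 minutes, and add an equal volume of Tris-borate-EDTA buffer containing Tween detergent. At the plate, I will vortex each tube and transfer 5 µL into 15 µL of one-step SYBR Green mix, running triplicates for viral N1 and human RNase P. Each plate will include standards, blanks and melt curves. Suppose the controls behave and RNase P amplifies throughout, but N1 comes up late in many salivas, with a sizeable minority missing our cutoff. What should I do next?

A million copies per mL, diluted twofold and sampled at 5 µL, puts about 2,500 copies in each well. Could sampling noise cause misses at that level? No, because counting variation would be around two percent. Something would have to be destroying the template or obstructing its detection.

Is the buffer responsible? Standard Tris-borate-EDTA contains 2 mM EDTA, which becomes 0.25 mM after the eightfold dilution, against roughly 3 mM magnesium. Even double strength leaves most of the magnesium free. Every tube also gets the same buffer, so it poorly explains differences between donors.

Does RNase P rule out a sample problem? It does not, because the usual primers also amplify genomic DNA, which is plentiful in saliva. That signal can survive both RNA loss and failed reverse transcription. Salivary RNases might therefore attack the inactivated virus unnoticed before heating takes effect. I cannot exclude that, although thirty minutes at 95 °C should greatly reduce their subsequent activity.

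What else differs between donors and reaches the well? Saliva contains variable amounts of mucin, cells and food debris, and heating coagulates protein among them. Vortexing just before pipetting resuspends all of this, delivering it into a reaction that is one eighth saliva. Such material can inhibit the enzymes and interfere with SYBR fluorescence, while clean standards behave perfectly. Released viral RNA should remain largely in solution during a brief spin, so the solids ought to be removable at little cost. That makes carryover my leading suspect, and the cheapest to test, although laboratories report mixed results on whether removing the solids improves detection.

I would next split the same processed salivas, comparing vortexed aliquots with supernatant taken after about two minutes at 3,000 g, without disturbing the pellet. I am moderately confident that this will recover many misses, and would not reject extraction-free testing before trying it. Add a control RNA after heating, so that persistent inhibition can be distinguished from earlier RNA loss, and confirm any rescue on real positive salivas near your required detection limit before screening.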